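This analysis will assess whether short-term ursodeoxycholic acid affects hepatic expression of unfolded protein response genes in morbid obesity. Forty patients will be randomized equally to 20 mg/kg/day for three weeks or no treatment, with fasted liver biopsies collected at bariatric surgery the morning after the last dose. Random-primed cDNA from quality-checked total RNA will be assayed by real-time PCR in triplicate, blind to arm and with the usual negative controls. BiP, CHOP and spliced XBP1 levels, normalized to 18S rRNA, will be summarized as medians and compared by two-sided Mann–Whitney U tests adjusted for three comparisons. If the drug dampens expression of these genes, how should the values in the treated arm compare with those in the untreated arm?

Picture a hepatocyte in one of your treated patients. For three weeks it receives portal blood enriched in ursodeoxycholic acid and its conjugates. The overnight gap is unlikely to undo that exposure, because the drug recirculates in the bile acid pool with a half-life of days. The cell then experiences fasting, anaesthesia and biopsy. XBP1 splicing and CHOP can respond fairly quickly to stress, but both arms share these events, and it would take a substantial surgical response or handling delay to swamp a sustained drug effect. With ordinary prompt preservation, the cell should still reflect its treatment.

I also considered whether the drug could shift your reference. To mimic a halving of the targets, 18S would have to double relative to the RNA input. Ribosomal RNA is long-lived and already makes up most of total RNA, so that is implausible, and smaller shifts would matter only for marginal effects. Random priming is appropriate for 18S, and its raw Ct values at equal input will show whether the arms match.

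If the drug dampens these genes, you should see lower median 18S-normalized BiP, CHOP and spliced XBP1 in the treated arm. That means higher ΔCt values (target minus 18S) and treated-to-untreated ratios below one, with one extra cycle corresponding to roughly half the expression. Treated patients should tend to rank lower in expression, although the distributions will probably overlap, and whether each gene reaches adjusted significance depends on the size of its reduction.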